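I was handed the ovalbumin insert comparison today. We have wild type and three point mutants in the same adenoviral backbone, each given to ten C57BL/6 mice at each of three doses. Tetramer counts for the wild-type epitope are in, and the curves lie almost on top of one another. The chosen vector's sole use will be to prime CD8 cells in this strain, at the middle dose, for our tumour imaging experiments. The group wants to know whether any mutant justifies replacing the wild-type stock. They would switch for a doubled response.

A quick report of "no significant difference" would confuse failing to detect a doubling with ruling one out. I need intervals before I recommend anything.

Do I also need another delivery format? A strong adenoviral vector can make a better antigen look ordinary throughout a titration, possibly because lowering the dose reduces the number of transduced cells while each stays well supplied with antigen. That matters when a tie is used to judge the antigen for another platform or for people. In those cases I would want low-dose mRNA or adjuvanted protein data, and perhaps human dendritic cells.

But this vector will only ever prime C57BL/6 mice, at a dose we have tested. The experiment measured exactly the performance we care about, and an advantage that appeared only as mRNA would do nothing for our imaging work. The ordinary analysis is right, so here is my plan.

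1. I will confirm that the stocks were titred by the same method and that route and sampling day matched across groups.
2. I will check that responses exceed background staining, then take log10 of each mouse's count.
3. At the middle dose, I will subtract the wild-type mean from each mutant mean and calculate 95% intervals with Dunnett's adjustment, since three mutants share one control. Raising ten to these values gives fold ratios and their limits. The other doses will serve as a consistency check.
4. I will drop any mutant whose upper limit is below two.
5. If an interval includes both one and two, I will call it unresolved. A repeat would need roughly 16(s/log10 2)² mice per group, where s is the standard deviation of the logged counts, and more if several mutants are retested.

If all three upper limits fall below two, we keep the existing stock and book the imaging.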